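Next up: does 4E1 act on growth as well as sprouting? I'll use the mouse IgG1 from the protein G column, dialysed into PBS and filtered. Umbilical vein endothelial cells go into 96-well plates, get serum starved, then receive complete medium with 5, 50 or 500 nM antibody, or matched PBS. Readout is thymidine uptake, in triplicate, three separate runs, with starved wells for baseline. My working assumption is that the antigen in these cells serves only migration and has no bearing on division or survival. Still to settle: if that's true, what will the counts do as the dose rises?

Thymidine uptake reports DNA synthesis. Starved cells should incorporate little, and complete medium should send them back into S phase. If the antigen serves only migration, blocking it leaves that response intact, because cells in an ordinary subconfluent well do not need to travel to replicate their DNA.

Could the top dose inhibit simply because it is a lot of antibody? At roughly 150 kDa, 500 nM IgG is 75 µg/mL, which is small beside the milligrams per millilitre of protein in serum-containing medium. Umbilical vein endothelial cells normally live in plasma with around a hundred times that much IgG, and mouse IgG1 is poor at activating complement. Dialysis removes the acidic elution buffer and small contaminants such as azide, filtration removes microbes and large aggregates, and matched PBS covers dilution of the medium. Endotoxin would survive those steps, but appreciably suppressing serum-driven growth would take substantial contamination, and nothing here suggests that. Nonspecific inhibition is therefore unlikely to bend the curve.

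For each run, I will express uptake relative to the PBS wells in complete medium, then compare doses across the three runs.

If the assumption is right, **the counts will stay flat as the dose rises**. The 5, 50 and 500 nM wells will all sit at about 100% of the PBS control, within replicate scatter, and well above the starved baseline.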